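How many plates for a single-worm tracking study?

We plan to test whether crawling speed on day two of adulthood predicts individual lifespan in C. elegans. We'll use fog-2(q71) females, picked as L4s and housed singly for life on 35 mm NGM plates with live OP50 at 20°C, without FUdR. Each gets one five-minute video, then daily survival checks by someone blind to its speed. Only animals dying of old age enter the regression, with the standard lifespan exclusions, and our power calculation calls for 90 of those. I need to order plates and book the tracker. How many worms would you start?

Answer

The number depends on what fraction of these particular animals will reach a death you can count. Leaving out FUdR would normally raise worries about progeny and internal hatching, but fog-2 females make no sperm, and picking them as L4s keeps them unmated. Bagging should therefore cost you essentially nothing. A single five-minute video is also gentle enough that I wouldn't budget extra losses for it.

It is tempting to stop there and start 110 or 120. However, removing sperm changes more than fertility. Virgin females keep making oocytes, which stack up in the gonad, and unfertilised material can accumulate as they age. That creates a plausible risk of extra vulval protrusion and rupture, already a familiar loss at 20°C, though labs differ on whether virgin females rupture more often. Standard exclusions remove ruptured animals even when you have followed them for a fortnight.

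Behaviour may cost you more again. Reproductive state affects how readily a worm leaves food, and an unmated female may wander more than a self-fertile hermaphrodite. On a 35 mm plate the wall is never far away, and she has weeks in which to climb it and dry out. A survival curve could still use her as a censored observation, but your regression loses her entirely. I can't give you a reliable combined rate, though losing half is credible enough to budget for. At that rate, 180 starters would reach your target only about half the time.

I would start 220, in four staggered batches of 55, which gives about 110 usable deaths at 50% loss and about 99 at 55%. Book roughly 30 tracker hours, including handling, and order 220 plates plus another 220 for each planned round of transfers. I'm reasonably confident that this will suffice, but less sure of the actual attrition. As a safeguard, log the cause and date of every exclusion in the first batch, so you can extend the booking while the study is running if losses head towards 60%.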